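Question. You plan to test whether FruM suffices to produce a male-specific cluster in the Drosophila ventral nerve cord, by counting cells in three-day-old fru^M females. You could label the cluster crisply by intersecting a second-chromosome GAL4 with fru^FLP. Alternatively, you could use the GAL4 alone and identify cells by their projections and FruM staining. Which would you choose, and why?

Model answer. One labeling tool occupies the very locus being tested. Such a tool is also an allele, and changing either allele can change a phenotype.

The first method produces fru^M/fru^FLP females. Because fru^FLP is hypomorphic, it represents neither wild type nor a null, and a low count might be wrongly read as showing that FruM is insufficient. In the brain's Tk-GAL4 neurons, the second allele certainly matters: fru^M gives the full male set over the fru^4-40 deficiency, but not over wild type. The reason is unknown, and for this cluster it is only a suspicion.

I would choose the second method, which leaves that allele free to vary. I would count fru^M/fru^4-40 and fru^M/+ females separately, against ordinary females and +/+, +/fru^4-40 and fru^M/fru^4-40 males, and judge sufficiency from the females carrying the deficiency.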